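How can a mouse with almost no tumor have a respectable tumor volume? According to my reading, small cheek tumors sit inside muscle, and calipers span both. Repeating or blinding the measurement preserves the error, whereas imaging can separate out the growth.

The general point seems to be that an inclusive measure exaggerates whichever part it is named for, especially a small part. That bears on my next job.

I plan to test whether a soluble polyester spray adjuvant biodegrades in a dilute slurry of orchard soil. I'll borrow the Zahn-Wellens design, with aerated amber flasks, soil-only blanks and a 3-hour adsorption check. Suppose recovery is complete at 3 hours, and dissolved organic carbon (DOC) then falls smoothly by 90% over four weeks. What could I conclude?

My measure is inclusive too. Biodegradation is the tumor I want to size, and carbon bound to soil would be the muscle around it. I could claim removal, but biodegradation might be far lower, leaving residues I'd wrongly written off.

In sludge, neither a clean early check nor a smooth decline excludes later sorption, probably of fragments cut from the polymer. That evidence is slim, and for soil I can only suspect it.

To find out, I'll measure oxygen uptake and DOC in the same sealed bottles with CO₂ traps. I'll start from inherent-test sludge loading, 100–500 mg/L solids at 2.5–4 mg per mg test carbon, and confirm that this much soil degrades a reference. Before claiming biodegradation, I'll need blank-corrected uptake of at least 60% of theoretical demand.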